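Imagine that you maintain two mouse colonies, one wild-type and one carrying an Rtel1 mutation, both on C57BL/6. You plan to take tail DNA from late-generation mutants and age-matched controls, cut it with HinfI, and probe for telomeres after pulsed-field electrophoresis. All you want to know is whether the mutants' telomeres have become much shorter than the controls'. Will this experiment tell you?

It will. Think about when a telomere gel gets us into trouble. The average mouse HinfI fragment can be something like 10 kb longer than the median repeat tract you would find by sequencing, probably because neighboring DNA stays attached. So if you wanted to state how many kilobases of repeat these animals have, or announce that their telomeres are as short as ours, you would need long-read sequencing.

Now look at who is being compared. Both groups are C57BL/6, both samples are cut with the same enzyme, and we are asking only about substantial shortening within that background. We don't need the absolute repeat length to answer that. When the mutants lose a large amount of repeat, their fragments get smaller, and the gel shows it.

So check that the DNA is intact, load equal amounts from several animals per group, and run them together. Compare the mean fragment lengths in the ordinary way. If the mutant smears sit well below the controls, conclude that their telomeres are much shorter.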